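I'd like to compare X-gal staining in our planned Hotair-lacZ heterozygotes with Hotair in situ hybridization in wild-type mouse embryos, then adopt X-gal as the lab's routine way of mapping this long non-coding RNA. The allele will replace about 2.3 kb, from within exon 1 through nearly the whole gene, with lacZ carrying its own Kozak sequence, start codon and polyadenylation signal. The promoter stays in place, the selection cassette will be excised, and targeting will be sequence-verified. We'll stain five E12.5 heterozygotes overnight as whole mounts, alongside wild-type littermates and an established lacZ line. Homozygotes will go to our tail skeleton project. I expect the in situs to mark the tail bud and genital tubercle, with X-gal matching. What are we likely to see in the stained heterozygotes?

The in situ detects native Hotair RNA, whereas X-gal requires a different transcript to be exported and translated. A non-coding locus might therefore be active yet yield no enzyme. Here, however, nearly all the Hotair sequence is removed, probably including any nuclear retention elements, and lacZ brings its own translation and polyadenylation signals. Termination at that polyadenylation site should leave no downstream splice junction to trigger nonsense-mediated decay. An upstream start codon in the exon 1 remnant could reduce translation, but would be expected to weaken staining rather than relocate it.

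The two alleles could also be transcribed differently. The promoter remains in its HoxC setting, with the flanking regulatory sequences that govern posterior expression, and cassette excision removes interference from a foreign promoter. The unresolved issue is whether those retained sequences are sufficient once the gene body is gone. With the junction inside exon 1, the reporter loses the native splicing arrangement and any control elements in the first intron. Its Kozak sequence and polyadenylation signal would compensate for neither.

No inspection of the design can establish whether that loss matters, and similar knock-ins often work elsewhere. The deciding knowledge here is purely empirical. Hotair is apt to give no useful lacZ signal when replaced almost entirely, yet can report faithfully when exon 1 and the first intron are spared. This rests on few observations, and a regulatory or splicing defect remains conjecture. Either design can alter the tail vertebrae in homozygotes, so a skeletal phenotype would offer no reassurance about staining.

The most probable result is thus five essentially unstained heterozygotes, despite clear tail bud and genital tubercle signal in the wild-type in situs. The controls already proposed suffice to recognize it: the littermates define background, and a blue established line excludes bad reagents.

The 2.3 kb replacement should be made as a knockout for the skeleton project, with expression mapped by in situ hybridization. X-gal should become routine only with a reporter that passes the same comparison, for which an exon 2 insertion is the best candidate.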